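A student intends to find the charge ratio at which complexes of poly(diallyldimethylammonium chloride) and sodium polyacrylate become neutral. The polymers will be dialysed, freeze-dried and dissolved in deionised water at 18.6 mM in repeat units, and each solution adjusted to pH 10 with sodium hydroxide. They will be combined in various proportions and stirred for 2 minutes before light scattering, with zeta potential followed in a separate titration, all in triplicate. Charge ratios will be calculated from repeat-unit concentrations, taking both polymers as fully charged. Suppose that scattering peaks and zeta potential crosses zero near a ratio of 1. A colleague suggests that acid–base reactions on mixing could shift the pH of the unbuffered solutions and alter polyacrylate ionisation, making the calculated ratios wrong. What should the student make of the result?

It helps to follow a carboxylate group through the experiment. In the stock at pH 10, it sits roughly three units above polyacrylate's apparent pKa, even allowing for the crowding of charges along the chain, so it is almost always deprotonated. On mixing, it meets a quaternary ammonium group that is permanently charged and has no proton to donate. The two pair up and release sodium and chloride ions. Because both solutions start at the same pH, there is no appreciable acid–base reaction, and a neighbouring positive charge makes the carboxylate even less willing to take a proton.

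Your colleague is right that the pH of an unbuffered solution can move, but the quantities limit the consequences. Free hydroxide at pH 10 is about 0.1 mM, against 18.6 mM repeat units, or about 0.5%. Shifting the charge ratio by 10% would require protonating around 1 mM carboxylate in a roughly equal mixture, and mixing supplies no such source of acid. A noticeable movement on the pH meter can therefore correspond to a negligible change in polymer charge.

The other thing the chain encounters while waiting is carbon dioxide from the air. This can lower the pH, particularly during a long titration, but it would have to fall to around 8 or below before ionisation changed by more than a few percent. That is unlikely during two minutes of stirring with freshly adjusted stocks, and complexed carboxylates are further protected. Keeping the stocks capped and reading the final pH would document this easily.

The student should accept the result: the complexes become neutral at a charge ratio near 1, and treating both polymers as fully charged is justified. The zeta potential crossing locates neutrality, and the scattering peak agrees because neutral complexes aggregate most readily. There is no need to correct the ratios or add a buffer.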